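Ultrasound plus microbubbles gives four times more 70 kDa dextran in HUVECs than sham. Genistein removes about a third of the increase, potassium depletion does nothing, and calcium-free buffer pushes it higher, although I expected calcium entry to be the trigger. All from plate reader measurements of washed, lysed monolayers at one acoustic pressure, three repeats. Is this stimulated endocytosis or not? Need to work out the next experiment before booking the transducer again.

My bet is mostly sonoporation, possibly with some endocytosis. Calcium entry triggers membrane resealing, so removing it leaves pores open longer. Potassium depletion argues against clathrin, provided it blocked transferrin uptake and didn't worsen the ultrasound damage, since extra leakage could hide a drop in endocytosis. Genistein is too nonspecific to establish caveolar uptake. Lysates cannot separate these routes, so book a confocal alongside the transducer.

1. At your current pressure, add dextran either during ultrasound or ten minutes afterwards, with equal incubation times and matched shams. Most pores reseal within a minute or two, so increased late uptake suggests endocytosis, though its absence won't exclude a brief early burst.
2. Wash and image live straight away. Diffuse cytosolic signal indicates pores, while internal puncta indicate vesicles. Use tetramethylrhodamine dextran, since FITC dims in acidic endosomes.
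3. Include SYTOX Green during exposure to mark permeabilised cells, then a far-red dead-cell stain at 30 minutes to exclude those that never resealed.
4. Repeat with genistein, potassium depletion and calcium-free buffer, restoring calcium before washing because HUVECs detach without it. I'd expect calcium removal to increase the diffuse signal. If genistein selectively removes the extra puncta, you have good evidence for an endocytic component.

Without imaging, release the cytosol with digitonin, titrated against LDH release, and read released and retained dextran separately. Save the pressure series until you can distinguish the two pools. If a treatment leaves more permeabilised or dead cells than ultrasound alone, retest it then at lower pressure before ruling out its pathway.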